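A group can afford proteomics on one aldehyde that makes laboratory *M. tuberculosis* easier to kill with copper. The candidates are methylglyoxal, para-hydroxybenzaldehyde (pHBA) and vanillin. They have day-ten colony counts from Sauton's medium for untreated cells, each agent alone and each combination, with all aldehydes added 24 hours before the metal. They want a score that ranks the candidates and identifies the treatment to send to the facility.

First collect counts with simultaneous addition and pretreatment side by side, and rank each pairing of compound and schedule. The need for this follows from what a count contains.

Let N be the untreated count at plating. Aldehyde alone multiplies it by a, and copper alone multiplies it by c. Let k be any additional factor that arises when cells receive both. The expected counts are:

- Untreated cells give U = N.
- Aldehyde alone gives A = Na.
- Copper alone gives C = Nc.
- The combination gives B = Nack.

Thus B/A = ck and C/U = c, so:

I = log10(B/A) − log10(C/U) = log10(k).

A negative I means sensitization, and a positive I means protection.

Ranking the existing counts assumes that k belongs to the compound alone. In fact, timing can move it across 1. Methylglyoxal gives k below 1 when added with copper, but should be expected to give k above 1 after pretreatment. pHBA sensitizes after 24 hours of pretreatment and appears protective when added simultaneously. The present data could therefore discard methylglyoxal wrongly, and no arithmetic recovers the missing schedule. Vanillin's behavior cannot be assumed from either compound.

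The derivation also dictates the procedure:

1. Run all four conditions for each schedule with matched time in medium, so that N cancels.
2. Confirm that each aldehyde alone leaves counts unchanged.
3. Include several copper doses around 30 µM, because c varies between runs.
4. After ten days at 37°C, plate from undiluted through about 10⁻⁶, because k may be large or small. Treat undetectable counts as bounds.
5. Compare I at shared doses with countable copper-only survivors, and repeat independently.
6. Send the pairing with the most negative reproducible I for proteomics, keeping its schedule and controls.

Evidence for protection is only qualitative, so the size of any positive I must come from the new counts.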